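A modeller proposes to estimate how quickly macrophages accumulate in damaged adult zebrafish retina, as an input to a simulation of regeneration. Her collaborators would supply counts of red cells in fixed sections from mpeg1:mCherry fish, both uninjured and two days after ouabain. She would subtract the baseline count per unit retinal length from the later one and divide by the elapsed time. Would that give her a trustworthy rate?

A cell enters such a dataset only if it is present and visibly red. Let L be the number of L-plastin⁺ leukocytes per unit length, and f the fraction of them lacking reporter. The red count is R = L(1 − f).

In uninjured retina the reporter labels them all, so R₀ = L₀. In the first three days after ouabain it can miss macrophage-like cells, so R₂ = L₂(1 − f₂). Her daily rate becomes

(R₂ − R₀)/2 = (L₂ − L₀)/2 − f₂L₂/2.

The last term is the leukocyte accumulation she would overlook. Subtracting the baseline does not remove it, and validating the line in healthy fish does not measure it. The evidence for the gap is visual, so there is no established f₂ to substitute. Nor is it known whether the negative cells are macrophages with little reporter or other leukocytes.

She should therefore request L-plastin and DAPI staining, with every L-plastin-enclosed nucleus counted regardless of colour, per 100 µm along the base of the outer nuclear layer. She should enter (L₂ − L₀)/2 as net leukocyte accumulation, assigning it to macrophages only as far as morphology or mfap4 allows.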